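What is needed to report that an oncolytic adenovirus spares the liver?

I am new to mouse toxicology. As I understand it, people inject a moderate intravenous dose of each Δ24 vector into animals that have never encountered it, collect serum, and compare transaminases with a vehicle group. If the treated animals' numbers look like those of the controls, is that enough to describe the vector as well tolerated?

That conclusion could label a toxic vector safe simply because its injury had already subsided or had not yet begun. The early enzyme rise tracks Kupffer cell death associated with incoming capsids. Late damage is linked to viral genes being expressed in the liver, and it can be severe.

So draw blood from all groups, controls included, around 12 hours and at 48–72 hours. Test ALT, AST and LDH, then analyse each time separately using one-way ANOVA and Dunnett's comparisons with vehicle. Give doses in both particles and infectious units so that readers can judge capsid exposure.

The chemistry should agree with body weight and clinical signs. Look for brief lethargy, prostration or bluish extremities 10–30 minutes after dosing, and monitor for three days with humane endpoints already fixed.

Certain vectors cause only an early rise in BALB/c mice, but that evidence is slim and other labs' findings vary. Verify your system by sampling at 6, 12, 24, 48 and 72 hours. Even clean results cannot establish patient safety, because human adenoviruses replicate poorly in mice.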